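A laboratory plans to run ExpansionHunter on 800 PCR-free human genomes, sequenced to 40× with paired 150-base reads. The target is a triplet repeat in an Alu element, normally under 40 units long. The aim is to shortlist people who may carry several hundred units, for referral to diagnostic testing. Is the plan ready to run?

Sizing a tract from fragments little longer than itself invites caution. Exact counts depend on reads that reach across both ends, and these dwindle as the tract lengthens. Probably for this reason, short-read calls at an Alu-embedded triplet repeat can differ from long-read amplicons in most carriers of longer normal alleles. Comparing such alleles precisely calls for deep long-read amplicons from everyone.

This laboratory, however, is separating hundreds of units from dozens. An expansion that large produces reads consisting wholly of repeat, which ExpansionHunter uses to estimate length without spanning it. A rough estimate is enough for a shortlist. Run the screen on the existing genomes, report the sizes as approximate, and refer the candidates as planned.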